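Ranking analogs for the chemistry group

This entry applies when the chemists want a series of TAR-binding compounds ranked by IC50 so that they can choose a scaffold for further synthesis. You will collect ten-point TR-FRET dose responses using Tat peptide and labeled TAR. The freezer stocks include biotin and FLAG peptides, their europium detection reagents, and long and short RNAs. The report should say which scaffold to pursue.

1. Use FLAG peptide, europium anti-FLAG and the 31-nucleotide Cy5 hairpin, because inhibitors suppress this weaker signal. Biotin-streptavidin detection and full-length TAR stay bright without the binding bulge, so good compounds can look inactive.
2. Before optimizing, substitute identically labeled binding-site mutants. Signal should drop well toward background, showing that it needs the site.
3. Confirm that excess unlabeled wild-type peptide competes and unlabeled mutants don't, because meaningful IC50s require specific displacement.
4. Rank scaffolds only after both checks pass. Otherwise, change the detection system or RNA and retest.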